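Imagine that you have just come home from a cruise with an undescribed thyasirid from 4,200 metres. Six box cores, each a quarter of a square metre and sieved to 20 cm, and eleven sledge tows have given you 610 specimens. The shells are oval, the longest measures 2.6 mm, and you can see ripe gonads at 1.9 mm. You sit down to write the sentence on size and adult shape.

Most of you would write "minute, oval". But what do those gonads prove? They show that breeding has begun, and a bivalve may go on growing afterwards, becoming more angular and deepening its sulcus. And your seventeen samples? They repeat the same two blind spots. The sledge takes only the surface, and the corer takes very little seabed.

Divide three by your cored area of 1.5 square metres. At about 95% confidence, you cannot exclude two large animals per square metre. Clumping loosens that bound, and about life below 20 cm it tells you nothing.

So the step that matters is to find trawls that bit deeply and came up full of mud. Try old museum lots, including jars labelled as other species. Tie any big shells to yours through the prodissoconch or DNA, then plot proportions against length to see whether shape levels off.

This warning rests on few field observations, and we have no multiplier for true size. Many species are minute. Lacking those trawls, report 2.6 mm as the observed maximum, give ripeness separately, and state that full-grown size and form await confirmation.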